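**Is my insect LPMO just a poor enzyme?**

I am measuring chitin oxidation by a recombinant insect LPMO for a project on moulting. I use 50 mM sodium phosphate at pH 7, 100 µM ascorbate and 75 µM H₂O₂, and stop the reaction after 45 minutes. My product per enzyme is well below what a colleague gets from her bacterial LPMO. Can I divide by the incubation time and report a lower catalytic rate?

**Best answer**

Dividing by 45 minutes would make a fast enzyme that died early look like a slow one. Your buffer makes that worth checking. Some LPMOs inactivate prematurely in phosphate during peroxide-driven turnover, and their copper is reduced around ten times more slowly. Others hardly notice it. There is too little evidence to predict yours, so don't multiply your result by ten either.

Put both enzymes in phosphate and in MOPS, keeping pH, temperature and chitin identical. Collect whole time courses by rapid quenching, with enough dilution to capture the starting slope. Report that slope and total turnover as separate results. If the curve levels out before peroxide is gone, spike in enzyme. Consumption picking up again means the original dose was probably inactivated.

Then examine reduction itself, ideally using anaerobic stopped-flow fluorescence at several ascorbate concentrations. A reduced enzyme typically makes about twenty cuts, so impaired reduction only lowers output when re-reduction falls behind. Look for a buffer gap that grows as you decrease ascorbate or chitin, one at a time. Treat high-ascorbate yields cautiously, because copper from damaged protein can generate extra peroxide.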